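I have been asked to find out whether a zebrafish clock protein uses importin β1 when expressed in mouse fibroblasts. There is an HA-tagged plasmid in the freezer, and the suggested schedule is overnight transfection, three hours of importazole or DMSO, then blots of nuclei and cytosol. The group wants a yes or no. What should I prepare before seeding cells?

I should add a non-nuclear HA protein, driven by the same promoter and given both treatments. Importazole can shrink the whole pool of plasmid-expressed protein within hours, so fainter nuclei alone prove little, and fainter cytosol would not mean the drug failed. I will say yes only if, across three independent repeats, my protein loses proportionally more loading-corrected signal from nuclei than from cytosol, while the control's nuclear background holds. Fibroblasts might show no general decline, and my two proteins might respond differently, so I will compare treated and untreated whole lysates for each.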